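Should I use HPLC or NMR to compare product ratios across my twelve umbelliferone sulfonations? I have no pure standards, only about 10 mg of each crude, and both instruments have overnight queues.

Use proton NMR. Its integrals give molar ratios without standards, whereas HPLC areas depend on each product's unknown UV response. Your 10 mg is plenty.

1. Work up all twelve identically, with the same delay before analysis, since any sulfate esters can hydrolyse while queuing, and polysulfonated products might lose ring sulfonic groups in the acidic crude. Reserve about 0.5 mg of each for HPLC.
2. Dissolve about 5 mg completely in 0.6 mL of DMSO-d6, or use D2O if the crudes are salty and contain little starting material. Add a known amount of dimethyl sulfone if you also want absolute content.
3. Request a 90 degree pulse, a 30 second relaxation delay and 32 scans, which takes about four hours for the set.
4. Integrate the H-4 doublets near 7.9 ppm or the H-3 doublets near 6.2 ppm, whichever separate better. Two singlets from the benzene ring indicate 6-substitution, while a pair of ortho doublets indicates 8-substitution. A downfield H-4 singlet indicates 3-substitution, which counting H-3 alone would miss.

Queue the first tube again at the end to check that the ratios haven't drifted.

HPLC becomes the better choice if the signals overlap or you care about components below roughly 2 to 5%. Use a water-compatible C18 column with a buffered gradient and detection near 320 nm, and calibrate the relative responses against your best-resolved NMR samples.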